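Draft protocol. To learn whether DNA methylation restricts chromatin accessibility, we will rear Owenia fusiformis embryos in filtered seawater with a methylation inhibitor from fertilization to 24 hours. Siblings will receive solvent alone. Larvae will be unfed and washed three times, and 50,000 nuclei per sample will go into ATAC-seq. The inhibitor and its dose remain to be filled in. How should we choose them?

Comments. Algal DNA is unlikely to swamp the libraries, since the larvae are unfed and washed.

The blank matters more, because it invites us to pick a compound on its record in other organisms. Both its intended action and its toxicity can change between species, even related ones, for reasons that aren't understood. Here we could end up comparing arrested embryos with healthy larvae and crediting their different chromatin to a methylation loss that never occurred.

Cytidine analogs are unreliable in just this way. In Owenia, decitabine blocks cleavage, 10 µM 5-azacytidine disrupts development without measurable demethylation, and 50 µM zebularine lowers methylation by only about 4%. The non-nucleoside GSK-3484862 works well in sea anemone embryos but still needs testing in annelids. Please add these steps.

1. Pilot zebularine at 10, 25, 50 and 100 µM beside 5 µM GSK-3484862, with matched solvent controls.
2. Score cleavage, gastrulation and survival, counting disorganized embryos separately from small, patterned larvae.
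3. Measure global methylation in at least three crosses by shallow enzymatic methyl sequencing with conversion controls.
4. Take the lowest dose that reproducibly demethylates and preserves the body plan, and size the chromatin experiment for that loss.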